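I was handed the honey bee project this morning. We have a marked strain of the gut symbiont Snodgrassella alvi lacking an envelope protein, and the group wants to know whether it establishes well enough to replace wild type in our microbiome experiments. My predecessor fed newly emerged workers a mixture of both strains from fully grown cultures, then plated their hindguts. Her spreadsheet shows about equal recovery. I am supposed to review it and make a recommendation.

Competition counts reflect the state cells were in when swallowed, and some envelope mutants are abnormal only while growing. Her cultures had finished growing, so equal recovery could conceal a tenfold or larger handicap for anyone who feeds younger ones. I can't count on multiplication in the bee to reveal it, since that might start only somewhere sheltered.

The evidence is slim and comes from mice, so I need to check directly. I'll image both strains in our feeding-culture medium during exponential and stationary phase, looking at length, width, and branching.

The deciding experiment is to feed one cohort both strains in exponential phase and another both in stationary phase. I'll set harvests from individual growth curves, inspect the doses, and match handling and viable counts by plating.

Each bee's index will be its recovered mutant/wild-type ratio over the plated ratio in its feed. I'll compare log indices between cohorts, with parallel broth competitions to catch general costs. If both cohorts are near one, I'll support the swap for that sampling time. Today I can vouch only for stationary-phase feeding.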